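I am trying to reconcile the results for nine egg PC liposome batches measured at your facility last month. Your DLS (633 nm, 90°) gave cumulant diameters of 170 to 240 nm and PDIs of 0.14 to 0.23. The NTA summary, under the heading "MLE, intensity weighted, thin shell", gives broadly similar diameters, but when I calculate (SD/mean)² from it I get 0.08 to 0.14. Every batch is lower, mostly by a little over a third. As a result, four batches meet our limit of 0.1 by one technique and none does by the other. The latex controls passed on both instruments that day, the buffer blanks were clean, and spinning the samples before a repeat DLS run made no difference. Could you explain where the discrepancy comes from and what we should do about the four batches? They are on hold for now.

The gap most likely comes from our conversion of the NTA results to intensity weighting. At 633 nm and 90°, the thin-shell weight peaks near 220 nm and vanishes near 340 nm, so it suppresses both tails of your distributions. That can leave (SD/mean)² a third or more below the PDI while barely moving the mean. Keep the four batches on hold, as their converted values are not evidence of uniformity. If your limit means DLS PDI, as 0.1 commonly does, all nine fail.

To check, we should re-export the saved tracks as number-weighted distributions, using iterative MLE, since forcing a lognormal shape can also understate width. Compare each mean with the cumulant diameter and (SD/mean)² with the PDI, and judge uniformity from both techniques together. I would expect most widths to land within about 0.05 of the PDI, probably putting the four above 0.1, though agreement does not prove that either is the true width.

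Your controls and spin test argue against instrument faults, dust and large aggregates. If a gap remains, that leaves three likely contributors:

1. The quantities differ. PDI estimates the relative variance of diffusion coefficients, which scale as 1/diameter, so a tail towards small sizes raises it more. With diameters d and intensity weights w summing to one, the NTA equivalent is Σ(w/d²)/[Σ(w/d)]² minus 1. This still relies on the conversion and may agree no better, so confirm that the weighting used 633 nm and 90°, and compare across all nine batches.
2. Cumulant PDI is sensitive to fit range, order and baseline at these widths, which narrow latex controls barely test. We can check by refitting the saved correlation curves.
3. NTA can underestimate width by missing small, dim vesicles or undersampling rare large ones. Reprocessing the videos at a lower threshold and comparing captures will help reveal this.

If the limit names no method, agree one with whoever owns the specification before releasing anything. An NTA limit would need its own justification, ideally from batches known to perform well.

If you need a DLS PDI below 0.1, try re-extruding an aliquot 21 times through two fresh 200 nm membranes. Using 100 nm pores is more dependable, provided diameters of around 120 to 140 nm are acceptable.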